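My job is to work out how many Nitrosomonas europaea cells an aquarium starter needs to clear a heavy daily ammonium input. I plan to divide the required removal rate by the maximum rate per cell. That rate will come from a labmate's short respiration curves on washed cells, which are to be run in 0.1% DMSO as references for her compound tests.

A quick division could overstate the cells needed by about half. That much DMSO lowers apparent Vmax, along with Km, by roughly a third, even though the curves look fine. Other labs' results are mixed, so I'll check instead of correcting by formula. I'll split independent cultures, run saturating ammonium series with and without DMSO, and compare each parameter separately. Unless the confidence intervals for both changes fall within limits I set beforehand, I'll size the starter from the solvent-free Vmax. She should keep her DMSO references for judging compounds.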